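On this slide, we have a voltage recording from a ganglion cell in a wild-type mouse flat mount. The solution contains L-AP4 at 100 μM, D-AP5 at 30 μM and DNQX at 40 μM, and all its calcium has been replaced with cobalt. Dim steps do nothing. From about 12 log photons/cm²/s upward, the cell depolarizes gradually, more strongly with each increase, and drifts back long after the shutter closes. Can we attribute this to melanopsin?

We can. Recall when those three antagonists deserve suspicion. While cones are releasing glutamate, some signal may get past 40 μM DNQX, apparently through GluK1 receptors on OFF bipolar cells. A ganglion cell then stays slightly hyperpolarized in light and may burst when darkness returns, even if population spiking suggests a complete block. Reports are inconsistent across labs, so under those conditions you should look for it yourself by adding 1 μM ACET while following membrane voltage.

Now look at the solution again. Cobalt has replaced calcium, shutting down the calcium-dependent release by which rods and cones signal. Any spared kainate receptors have no light signal to receive, so there is no reason to add ACET here.

We therefore read the trace in the usual way. Measure the late depolarization relative to baseline and plot it against intensity. Its high threshold, gradual rise, graded size and prolonged decay all fit melanopsin. To find out whether the signal originates in this cell, follow up with melanopsin staining and a tracer fill.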